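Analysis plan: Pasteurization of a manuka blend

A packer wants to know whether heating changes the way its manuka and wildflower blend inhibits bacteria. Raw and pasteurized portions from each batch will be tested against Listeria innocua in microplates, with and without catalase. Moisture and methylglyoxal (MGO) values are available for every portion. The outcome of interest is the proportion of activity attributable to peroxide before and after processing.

**Essential comparison.** Each portion will be paired with artificial honey of the same MGO content, tested with and without catalase. Catalase can lessen inhibition by MGO alone, so ordinary subtraction could suggest that peroxide activity survived heating when it did not. Enzyme blanks and peroxide spikes cannot identify this error. Published support is slight and offers no general correction, so we will measure the effect ourselves.

**Plates.** Real and artificial honeys will share a replicated 1–32% w/v series, inoculated at about 1,000 cells/mL, with extra doses wherever growth is delayed. Untreated, catalase-only and sugar-only wells will be included. We will use the lowest catalase dose that clears peroxide spiked into honey. Parallel wells will receive the same mass of albumin, where rescue would point toward protein binding.

**Response.** Dilute manuka chiefly prolongs lag without lowering final density, so we will collect 24-hour curves. Crossing time will be interpolated at 10% of the untreated maximum blank-corrected OD. Delay, D, is crossing time minus that of broth given the same catalase treatment. Wells that never cross will be recorded as over 24 hours and excluded from differences.

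**Calculation.** For each portion and concentration, we will compute:

- The apparent peroxide delay is P = D(blend) − D(blend + catalase).
- The MGO rescue is R = D(MGO) − D(MGO + catalase).
- The peroxide share runs approximately from (P − R)/D(blend) to P/D(blend).

**Decisions.** Peroxide will count as demonstrated only where P exceeds R beyond replicate error. Where R is negligible, P will stand unadjusted. Raw and heated portions will be compared at equal concentrations. If Listeria shows growth or no growth with little delay, we will compare minimum inhibitory concentrations.

**Limits.** The range is unvalidated and presumes additive delays and comparable MGO behavior in both materials. We will check it against peroxide production measured in the diluted blends. The remainder will be called non-peroxide activity, since it may include more than MGO.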